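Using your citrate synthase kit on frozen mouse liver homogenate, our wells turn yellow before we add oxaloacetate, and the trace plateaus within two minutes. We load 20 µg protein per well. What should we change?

Load less protein, starting around 2 to 5 µg per well, and check your homogenisation buffer for DTT or mercaptoethanol. The DTNB used in these assays turns yellow with any free thiol. Liver glutathione and protein thiols give some background, while added reducing agents can exhaust the DTNB. The early plateau probably means a reagent is running out or the reader is saturating.

To find the source, add buffer alone to the reaction mix. If it turns yellow, prepare fresh homogenate without reductant, or desalt your existing lysate. If it stays clear, the thiols come from the tissue and dilution should help. If the mix is distinctly yellow by itself, replace the DTNB and acetyl-CoA, which releases free CoA as it degrades.

Next, run 1, 2, 5 and 10 µg. Incubate with DTNB and acetyl-CoA for about five minutes to let the baseline settle, then add freshly prepared oxaloacetate and immediately read at 412 nm every 10 to 15 seconds for five minutes. Subtract the slope of a matched well without oxaloacetate, and choose a load where the trace is straight and doubling the protein doubles the rate.

Start only a column or two at a time, so you catch the initial rate in every well.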